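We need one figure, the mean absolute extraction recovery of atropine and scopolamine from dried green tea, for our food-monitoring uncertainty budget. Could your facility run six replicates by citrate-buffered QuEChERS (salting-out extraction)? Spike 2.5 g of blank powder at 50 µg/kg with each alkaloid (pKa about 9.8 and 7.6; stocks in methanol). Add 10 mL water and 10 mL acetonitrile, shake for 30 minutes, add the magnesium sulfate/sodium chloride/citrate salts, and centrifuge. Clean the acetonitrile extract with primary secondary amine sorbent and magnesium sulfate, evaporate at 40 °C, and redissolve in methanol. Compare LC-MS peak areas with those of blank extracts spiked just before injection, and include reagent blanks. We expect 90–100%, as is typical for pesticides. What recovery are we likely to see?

Let's see, the spike is 125 ng of each alkaloid, giving at most about 12.5 ng/mL in the acetonitrile, which should be comfortable for LC-MS. Tea can suppress ionisation badly, but your blank extracts spiked just before injection cancel that. Ten millilitres of water should hydrate 2.5 g of powder, and neither compound is volatile enough to disappear at 40 °C. They are esters, but hydrolysis should be slow during half an hour in mildly acidic tea.

Now, where do they go when the phases separate? Citrate holds the pH around 5 to 5.5. That leaves roughly one scopolamine molecule in 200 uncharged, and one atropine molecule in 30,000. So we're extracting small, water-soluble cations, while the 90–100% expectation comes mostly from neutral pesticides that strongly prefer acetonitrile.

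That doesn't mean almost nothing comes across. The upper layer is wet, the lower one is very salty, and cations can transfer with counterions. But with similar phase volumes and a single extraction, 90% recovery needs a distribution ratio of about nine. A ratio of one gives 50%, and three gives 75%, and those seem more plausible for these ions. Shaking longer won't shift that equilibrium. Binding to tea solids or loss on the drying salt could remove a little more, and although the amine sorbent raises the pH, it comes after the aqueous layer has been left behind. Your reference spike experiences none of these losses, so they will all show in the result.

I'd therefore expect something like 50–75%, with lower values possible. That's a rough expectation, and I wouldn't confidently rank the two, since atropine is more completely ionised but also has the more lipophilic skeleton.

Should we make the extraction alkaline, then? It would probably improve transfer, but your uncertainty budget needs the recovery of the method you actually use, and this design measures that properly. A low value would be a real property of the citrate method.

So let's run the six replicates as written, and report a mean and standard deviation for each alkaloid, since pooling could hide a real difference. Build the budget on those measured values in place of the assumed 90–100%.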